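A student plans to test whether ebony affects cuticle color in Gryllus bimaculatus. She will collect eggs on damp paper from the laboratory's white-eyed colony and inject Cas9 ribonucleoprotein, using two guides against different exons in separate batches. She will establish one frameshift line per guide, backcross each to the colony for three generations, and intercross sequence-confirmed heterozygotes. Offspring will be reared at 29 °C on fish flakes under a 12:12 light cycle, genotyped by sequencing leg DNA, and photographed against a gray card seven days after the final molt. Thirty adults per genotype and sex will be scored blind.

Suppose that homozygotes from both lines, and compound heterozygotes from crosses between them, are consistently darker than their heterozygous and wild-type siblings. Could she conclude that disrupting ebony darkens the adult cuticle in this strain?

For this result to mislead her, something other than ebony disruption would have to track the genotype in both lines. An off-target mutation is the obvious candidate, since three backcrosses would not reliably remove one closely linked to the gene. However, different guides are unlikely to damage the same second locus, and a recessive mutation private to either line would be complemented in the compound heterozygotes. A linked dark variant already in the colony could escape that test, but both edits would have to sit on that haplotype while the wild-type chromosomes generally lacked it. That is a remote coincidence.

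The white-eyed background deserves thought because every animal shares it, so sibling comparisons cannot reveal its influence. Eye pigment mutations can affect the handling of pigment precursors or biogenic amines, and might alter the size of an ebony effect. They cannot by themselves explain a difference between siblings of the same background, though, and her conclusion is already limited to this strain.

Cuticle also darkens after molting, so differences in age could imitate a pigment phenotype. Photographing each adult seven days after its own final molt should put it well past the main tanning period, while common rearing conditions and the gray card address environmental and lighting differences. Removing a leg could cause local wound melanization, but all genotypes receive that treatment. Finally, a frameshift may leave some function through exon skipping or a downstream start. That would tend to weaken the phenotype, and she is claiming disruption, which does not require a complete null. The direction also makes biochemical sense, because Ebony joins dopamine to beta-alanine, and losing that activity leaves more dopamine available for melanin.

I would go ahead as planned. Given those results, she could conclude that disrupting ebony darkens the adult cuticle in this strain under her rearing conditions. I am confident that the risk of another explanation is small.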